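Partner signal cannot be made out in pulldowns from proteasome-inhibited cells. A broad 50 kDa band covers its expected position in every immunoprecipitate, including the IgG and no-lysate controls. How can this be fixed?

The band is almost certainly the heavy chain of the IP antibody, detected by your secondary. Its presence without lysate rules out the cells and the proteasome inhibitor.

The easiest fix is a light-chain-specific secondary matched to the species of your blotting primary, or a conformation-specific reagent such as TrueBlot or VeriBlot. The latter need fully denatured samples, so boil with fresh 50 to 100 mM DTT. Rerun leftover eluate on a fresh blot, since stripping often leaves signal behind. A directly labeled primary also works, as does one from a different species with a cross-adsorbed secondary.

If the band persists or distorts the lane, keep the antibody out of the eluate. Crosslink it to the beads with DMP or BS3, rinse away uncoupled antibody with glycine, and re-equilibrate before the IP. Elute with 0.1 M glycine at pH 2.5 and neutralize immediately with Tris. This also avoids boiling off protein A or G, which can add background in that region. For a tagged bait, nanobody beads or peptide elution are simpler.

Keep both controls on the next gel, alongside an input lane to mark the partner's position. Once the no-lysate lane is clear at 50 kDa, you can judge whether the partner is enriched over IgG.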